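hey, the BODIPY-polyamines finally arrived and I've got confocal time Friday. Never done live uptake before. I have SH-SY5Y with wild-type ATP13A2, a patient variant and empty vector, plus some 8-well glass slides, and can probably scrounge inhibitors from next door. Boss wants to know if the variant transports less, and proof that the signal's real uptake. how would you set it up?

I'd compare all three lines with and without 100-fold excess unlabelled spermine, since competition is your best evidence of specific uptake. That's six wells, leaving two for wild-type without probe and with benzyl viologen (1 mM, from 30 minutes beforehand). Benzyl viologen doesn't block uptake in every line, so if it does nothing, rely on the competition and empty-vector controls.

On Wednesday, seed 30,000 cells per poly-D-lysine-coated well. Friday, give 1 µM BODIPY-spermine for an hour at 37°C, using heat-inactivated serum to limit oxidation. Wash three times and image warm in phenol red-free medium. A second slide at 4°C checks surface binding.

Fix settings on wild-type, avoiding saturation. Measure whole-cell and cytosolic signal, because ATP13A2 exports from lysosomes and puncta alone could be trapped probe.

Before calling the variant defective, repeat on three days and blot for comparable expression. If differences are subtle, try flow cytometry.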